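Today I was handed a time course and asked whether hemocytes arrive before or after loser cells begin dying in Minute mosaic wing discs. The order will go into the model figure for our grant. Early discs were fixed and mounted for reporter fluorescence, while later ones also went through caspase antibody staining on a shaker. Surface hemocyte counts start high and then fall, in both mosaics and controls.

That decline could just reflect handling. Unwashed discs keep an erratic load of bystanders, while hard shaking removes recruits too. Before ordering events, I need a wash regime that leaves controls uniformly sparse and known recruiting discs populated, because that difference in retention is my readout. I'll compare both after zero through five gentle 10-minute washes, expecting three or four to work, and after complete staining. Findings elsewhere are mixed and the evidence is mostly from Myc, so this check matters. Then I'll repeat every time point identically, staining sibling discs for caspase.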